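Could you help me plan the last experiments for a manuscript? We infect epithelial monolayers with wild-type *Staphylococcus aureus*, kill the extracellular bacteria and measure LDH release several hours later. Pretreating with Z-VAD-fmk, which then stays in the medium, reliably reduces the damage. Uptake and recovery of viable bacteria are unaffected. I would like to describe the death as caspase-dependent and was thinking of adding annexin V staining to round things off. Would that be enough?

It would not, because Z-VAD-fmk also inhibits the bacterium's own staphopain A. That protease drives much of early epithelial lysis, produces annexin V staining, and is unnecessary for uptake or early growth. Blocking it could mimic everything you describe. I suggest this plan.

1. Measure inhibition of purified staphopain A with a fluorogenic substrate at doses surrounding yours, including vehicle, no-enzyme and E-64 controls.
2. Repeat your treatment with wild-type, staphopain A-deficient and complemented strains. Extend sampling until the mutant's delayed lysis is measurable.
3. Deduct matched uninfected readings and compute protection as 1 − (drug LDH / vehicle LDH). Rescue of mutant infections implies an additional target. Loss of rescue leaves both direct inhibition and downstream caspases possible.
4. Test caspase knockouts, and check by imaging whether activation precedes rupture.

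These controls are logical but unproven, and the extent of staphopain inhibition inside cells is unknown. If you submit first, give the reduction and its time point, and explain that a drug inhibiting both caspases and staphopain A cannot establish caspase dependence.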